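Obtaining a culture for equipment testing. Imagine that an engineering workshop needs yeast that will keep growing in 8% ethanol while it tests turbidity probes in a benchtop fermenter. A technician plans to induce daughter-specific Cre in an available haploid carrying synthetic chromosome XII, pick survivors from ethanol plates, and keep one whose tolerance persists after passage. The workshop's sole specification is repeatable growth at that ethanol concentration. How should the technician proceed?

Ordinary selection followed by a stability test is sufficient for this task. Inducing Cre to recombine the synthetic chromosome's loxPsym sites is called SCRaMbLE. In synthetic XII haploids selected on 8% ethanol, it leaves many survivors with no detectable rearrangement, even when uninduced cells form no colonies. This misleads anyone who counts survivors as rearranged or explains their growth by a structural change. Such claims need genotyping and, for causation, mapping and reconstruction.

The workshop's specification concerns growth alone. A stably tolerant isolate will serve the probes equally well whether or not its chromosome has changed, and the technician measures the required property directly. The usual procedure therefore applies.

1. Grow the strain under conditions that maintain its Cre construct, and induce it. For estradiol-activated Cre, 1 µM estradiol for 8 hours is a reasonable starting point.

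2. Wash out the inducer and spread the cells on medium with 8% ethanol, plating uninduced cells alongside. Seal the plates to limit evaporation, and examine them after about three days.

3. Pick several well-separated survivors and streak each to single colonies, so that every candidate is a pure line.

4. Passage the candidates without inducer or added ethanol. Return them to 8% ethanol beside the parent, using equal starting densities and the medium intended for the fermenter. This is the planned stability test, and it separates inherited tolerance from temporary adaptation.

5. Discard lines that lose their advantage. If none retains it, repeat with a tighter selection.

6. Freeze the most consistent grower in glycerol and label it as an ethanol-tolerant isolate. Start each series of probe tests from that stock.

PCR across the recombination sites would not alter this choice, and demanding a reporter of Cre activity could exclude perfectly usable cells. The technician should follow the original plan and supply the best stable grower.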